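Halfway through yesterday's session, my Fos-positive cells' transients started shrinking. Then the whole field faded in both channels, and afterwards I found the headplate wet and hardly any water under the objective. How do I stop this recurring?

You almost certainly lost the immersion water, and the wet headplate suggests that it leaked or wicked away. As the water goes, excitation and collection both deteriorate, which explains the fading in both channels. The most useful fix is a sealed well that holds a generous reserve.

Dry the headplate and attach a rubber O-ring or printed ring around the window, wide enough to clear the objective at your deepest focus. Dental cement makes a permanent seal, while a silicone elastomer such as Kwik-Cast is handy for removable wells and small gaps. If you already have a well, inspect its base and the cement around the window for cracks. Fill it, wait ten minutes, and touch dry tissue around the outside to locate any leak.

If it holds until the objective and light shield are in place, look for wicking. Tape, fabric or fur touching the water can drain it, so keep them clear of the rim. If it only spills during running, tighten the head clamp and use a slightly taller rim. When a reliable seal is impractical or the objective is tilted, use clear ultrasound gel, centrifuged to remove bubbles, and clean it off the lens afterwards.

Next session, keep a syringe of water ready and check the level between blocks, about every 15 to 20 minutes at first. Watch the mean brightness in the reporter channel, and if it falls by about 10%, check the water before raising the laser power. Fresh water should restore yesterday's starting brightness at the same settings. If it doesn't, look for a trapped bubble, dried residue on the lens or fluid under the coverslip.

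For yesterday's data, keep only the period before the reporter channel or transients began to decline. Don't interpret the shrinking events as a change in Fos-positive cells' activity, because renormalising cannot recover events lost in the noise.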